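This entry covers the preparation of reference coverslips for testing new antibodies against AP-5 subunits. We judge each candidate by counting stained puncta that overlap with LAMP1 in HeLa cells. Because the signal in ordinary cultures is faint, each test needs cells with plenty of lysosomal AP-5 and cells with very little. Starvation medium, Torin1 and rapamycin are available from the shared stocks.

People commonly add an mTOR inhibitor to boost the signal, but this lowers lysosomal AP-5 below fed levels and can make good antibodies look useless.

1. Starve the high reference for one hour, because this releases mTORC1 from lysosomes and recruits AP-5/SPG11/SPG15.
2. Give the low reference 250 nM Torin1 in complete medium for one hour. This traps mTORC1 on lysosomes, possibly excluding the complex.
3. Include fed cells with vehicle, which should fall between them.
4. Stain parallel coverslips for mTOR, because its location distinguishes two treatments that both suppress its activity.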